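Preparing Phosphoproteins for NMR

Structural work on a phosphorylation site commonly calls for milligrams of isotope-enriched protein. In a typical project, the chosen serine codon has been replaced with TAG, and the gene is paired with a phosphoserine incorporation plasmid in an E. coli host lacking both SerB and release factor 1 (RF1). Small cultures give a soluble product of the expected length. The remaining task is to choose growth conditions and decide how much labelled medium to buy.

The decisive choice is to grow the cells at low density in complete labelled medium and keep expression warm. Transferring dense biomass into minimal medium for cool expression is a false economy in this host. Without RF1, failed phosphoserine incorporation allows near-cognate tRNAs to insert ordinary amino acids. The harvest looks excellent, although as much as 90% may lack phosphate.

Perform the following procedure first with unlabelled medium.

1. Pick about ten fresh cotransformants into 25 mL of buffered, glucose-rich, non-inducing medium with modest selection, such as 50 µg/mL ampicillin and 14 µg/mL chloramphenicol. Grow overnight at 37°C to OD600 3–8.
2. Dilute 1:100 into a complete medium, such as Celtone complete, allowing 100 mL per 500 mL baffled flask. This also meets the strain's serine requirement.
3. Shake at 200 rpm and 37°C. Without concentrating the cells, induce during exponential growth, conventionally at OD600 0.6–0.8 with 1 mM IPTG.
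4. Express at 25, 30 and 37°C, sampling after several hours and overnight.
5. Resolve purified samples on a Phos-tag gel with an unphosphorylated control. Calculate the phosphorylated fraction as shifted intensity/(shifted + unshifted intensity).
6. Rank conditions by that fraction before yield, favouring 37°C where solubility permits.
7. Scale up in labelled medium, using volume = required phosphoprotein mass/(purified yield per litre × phosphorylated fraction × subsequent recovery). Buy complete medium for this entire volume.
8. Verify the product by Phos-tag and mass spectrometry. Serine, 80 Da lighter than phosphoserine, points to dephosphorylation. Another residue, such as glutamine, indicates misreading, which phosphatase inhibitors cannot prevent.

Even good preparations contain around 10–20% unmodified protein, which ion exchange may remove. That expectation has narrow support, and the individual effects of density and medium are unresolved, so each target needs its own pilot. For proteins requiring cold expression, consider an RF1-containing host if truncated products are easily removed.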